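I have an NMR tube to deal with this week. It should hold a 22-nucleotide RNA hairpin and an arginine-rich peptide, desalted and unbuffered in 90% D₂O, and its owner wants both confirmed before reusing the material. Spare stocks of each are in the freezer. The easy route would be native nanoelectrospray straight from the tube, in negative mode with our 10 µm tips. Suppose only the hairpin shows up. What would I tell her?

I could tell her only that the RNA is there. Under exactly these conditions, heavy water can erase a plentiful peptide's peaks while leaving the hairpin easy to see, so treating it as just a mass shift would mislead us both. The peptide's positive charge wouldn't be a sufficient explanation either, since basic peptides give good negative ions from H₂O.

The most useful thing I can do is spray a portion in positive mode and look for the peptide there. It may dominate that spectrum, so I won't turn peak heights into a mixing ratio.

Before making anything of the negative-mode gap, I'll mix two aliquots from the stocks, one in H₂O and one in 90% D₂O. Both will be unbuffered, with the same concentrations, tip size and settings. Partial deuteration broadens isotope envelopes and lowers peaks somewhat, but a fall from strong peaks to nothing would mean solvent bias.

Tips of about 1 µm help an isolated protein, though I can't assume that carries over to a peptide mixed with RNA. I'll therefore confirm the hairpin from negative ions and the peptide from positive ions.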